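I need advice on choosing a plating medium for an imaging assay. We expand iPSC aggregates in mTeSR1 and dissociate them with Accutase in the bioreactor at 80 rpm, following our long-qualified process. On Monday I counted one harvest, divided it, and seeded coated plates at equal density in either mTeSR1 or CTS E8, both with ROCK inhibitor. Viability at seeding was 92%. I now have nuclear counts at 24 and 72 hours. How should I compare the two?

Treat this as a standard attachment and growth comparison. Stirred dissociation becomes a concern when the aggregates have been grown in an unfamiliar medium, which may leave them more sensitive to shear. Much of the culture can then be lost despite good viability, and you would check the yield against a gently digested sample taken beforehand. Your cells first met CTS E8 after they had been harvested and counted. Both groups came from one suspension, so harvest losses cannot explain a difference between them.

First, scale the imaged counts to whole wells and divide the 24-hour count by the number seeded. This estimates plating success, although it includes some early division. Next, divide the 72-hour count by the 24-hour count to measure subsequent growth. Use the same segmentation settings throughout, and exclude condensed or fragmented nuclei.

Repeat with independent harvests, averaging replicate wells and comparing the media in pairs within each harvest. Choose the one that reliably gives the density and morphology your assay needs.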